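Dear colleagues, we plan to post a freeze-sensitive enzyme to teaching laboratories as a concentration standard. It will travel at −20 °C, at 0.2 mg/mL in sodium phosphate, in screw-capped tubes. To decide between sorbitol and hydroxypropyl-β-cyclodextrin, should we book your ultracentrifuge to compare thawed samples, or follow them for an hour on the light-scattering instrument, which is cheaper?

Thank you for asking. Your second option watches whether damage is progressing, whereas your recipients depend on how much material escaped it. Whenever a convenient sign replaces the outcome, a treatment can improve the sign alone. In Hydra, for instance, gadolinium multiplies the cups that cells use to swallow fluid without detectably adding dye-filled vesicles.

Your additive could likewise halt the growth of aggregates while leaving the enzyme trapped in them. You would then ship a standard containing far less dissolved protein than its label claims.

Please book the ultracentrifuge, because a flat trace doesn't demonstrate recovery and can favour the wrong additive. For one enzyme, cyclodextrin quiets scattering at 1 mM but prevents precipitation only at 75 mM, whereas sorbitol looks weaker and protects at 50 mM. Yours may differ, and low doses do help some proteins. Send both additives at 0.1 to 200 mM, with never-frozen enzyme as the absorbance reference, and ship a formulation whose sedimented fraction is zero.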